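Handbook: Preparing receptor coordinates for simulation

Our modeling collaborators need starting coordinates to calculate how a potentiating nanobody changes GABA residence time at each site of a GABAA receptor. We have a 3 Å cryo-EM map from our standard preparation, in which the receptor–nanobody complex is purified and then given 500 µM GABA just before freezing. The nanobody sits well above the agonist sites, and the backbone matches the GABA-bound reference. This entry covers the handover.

Establish which sites contain GABA before exporting anything. A potentiator bound ahead of agonist may close a vacant pocket from a distance, and simulating a ligand there would describe a complex we never observed.

1. List every subunit the nanobody touches, however slightly, and find the pocket covered by its loop C. With our mixing order, those pockets may be shut and empty.
2. Use a map refined without symmetry, because averaging can mix filled and vacant sites.
3. Contour for strong GABA density at the uncontacted site, then examine the contacted site at that level. Check that its side chains are equally clear, since blur also hides ligands.
4. Build only ligands that have density. A matching backbone does not justify copying them from the reference.
5. If a ligand is missing, solve a sample given GABA before nanobody, and send that model if both sites fill. If the vacancy persists, investigate competition, negative cooperativity and local resolution.
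6. Include the mixing order and times in the handover. Explain that the exclusion mechanism has little evidence behind it and that absent density still permits low occupancy.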